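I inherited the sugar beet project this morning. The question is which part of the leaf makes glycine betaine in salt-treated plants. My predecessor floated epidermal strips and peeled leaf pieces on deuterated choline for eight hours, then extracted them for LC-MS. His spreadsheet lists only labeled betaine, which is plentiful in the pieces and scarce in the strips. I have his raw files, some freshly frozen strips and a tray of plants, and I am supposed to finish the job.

Numbers like these arise from two processes, since a tissue must both make betaine and retain it until extraction. A strip that dies, exports its contents or metabolizes them can read as low as one that makes nothing. Lupin epidermis can lose nearly all its alkaloids within hours of floating, even though it is a major source. I cannot assume beet does the same, and the inner tissue may really be the producer, but this spreadsheet cannot settle it.

First, I will compare unlabeled betaine in fresh and incubated strips. A steep fall would make the negative result uninterpretable. Testing the medium might not help, because degraded product would be missing there too.

Next, I will feed whole detached leaves continuously through their petioles under normal growth conditions, after piloting the choline concentration. Controls will receive unlabeled choline. I will collect at least three leaves each at 0, 6, 10, 18 and 24 hours. Only then will I strip the lower epidermis, dropping strip and remainder separately into liquid nitrogen.

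The remainder includes upper epidermis. For mesophyll with some veins, I will mount a piece upper side down on a slide, freeze it on dry ice and scrape the exposed face.

I will measure labeled choline, labeled betaine and unlabeled betaine against an internal standard and tissue mass. Then I will plot both labeled betaine and 100 × labeled / (labeled + unlabeled). I need both because a large existing pool depresses the percentage. The source should tend to pull ahead early, before the product spreads. If that tissue also holds more labeled choline, delivery could explain its advantage.

Finally, feeding cannot rule out fast import, so I will measure choline monooxygenase transcripts in freshly separated tissues. I will name a source if expression and labeling agree.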